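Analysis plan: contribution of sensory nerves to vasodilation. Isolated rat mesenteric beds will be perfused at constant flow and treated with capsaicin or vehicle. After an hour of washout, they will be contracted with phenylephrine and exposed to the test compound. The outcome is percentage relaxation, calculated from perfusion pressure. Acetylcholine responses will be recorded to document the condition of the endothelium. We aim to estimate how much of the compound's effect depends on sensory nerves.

Test nitric oxide (NO) relaxation separately before attributing any loss to nerves. Capsaicin releases calcitonin gene-related peptide, which can nearly abolish stimulated endothelial NO production within an hour, while compensating prostanoids keep total acetylcholine relaxation normal. Companion beds from both groups will therefore receive 100 nM acetylcholine under 10 µM indomethacin and 70 mM KCl, which remove prostanoids and hyperpolarization, before treatment and at the scheduled dosing time. We will estimate the compound's neural component as vehicle minus capsaicin relaxation, at matched tone, with indomethacin and 100 µM nitro-L-arginine in both groups.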